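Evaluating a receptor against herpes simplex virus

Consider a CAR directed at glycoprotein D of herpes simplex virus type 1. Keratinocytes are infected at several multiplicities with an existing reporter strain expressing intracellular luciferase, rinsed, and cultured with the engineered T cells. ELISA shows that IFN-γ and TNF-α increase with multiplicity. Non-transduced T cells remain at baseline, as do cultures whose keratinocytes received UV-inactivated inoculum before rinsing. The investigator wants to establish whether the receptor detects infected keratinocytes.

Raising the infection dose increases both infected cells and free virions, and both display envelope proteins. Because virions can activate a CAR themselves, rising cytokines do not identify the stimulus. Rinsing and UV controls miss progeny released during coculture. The size of this effect must be checked in each system, so the first step matters most.

1. Test virions without keratinocytes. Incubate 50,000 T cells for 24 hours with no virus or 0.5 to 8 infectious units of purified virus per cell. Include specific-CAR, irrelevant-CAR and non-transduced cells, plus anti-CD3/CD28 positive controls. A cytokine response to virus confined to the specific CAR indicates virion recognition.

2. Quantify supernatant virus by qPCR at every multiplicity. Optionally, compare cocultures with virion-only wells at equal genome counts. Comparable secretion means virions could account for the signal. Subtraction is unreliable because the stimuli need not be additive.

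3. Select the coculture day by staining unpermeabilised targets. Permeabilised staining also detects internal antigen, which the CAR cannot reach.

4. Measure lysis. After six hours of coculture, divide supernatant luciferase by that of infected wells without T cells. A ratio above the non-transduced control indicates recent lysis. Separately, use virus-free cells expressing glycoprotein D to show that cell-bound antigen triggers the CAR.

5. Distinguish inhibition from killing. Transfer cell-free coculture supernatant to other infected cells, with and without cytokine-neutralising antibodies. Soluble factors alone can substantially lower the viral signal.

6. Test for suppression. Express an unrelated antigen on the targets and run its matching CAR across multiplicities. Falling IFN-γ suggests suppression. Virion stimulation might hide this in the antiviral CAR, although that is unproven.

Unless virion activation has been excluded, attribute the cytokines to cell-associated antigen, virion-associated antigen or both. A claim of keratinocyte recognition requires independent support, such as surface staining with specific lysis.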